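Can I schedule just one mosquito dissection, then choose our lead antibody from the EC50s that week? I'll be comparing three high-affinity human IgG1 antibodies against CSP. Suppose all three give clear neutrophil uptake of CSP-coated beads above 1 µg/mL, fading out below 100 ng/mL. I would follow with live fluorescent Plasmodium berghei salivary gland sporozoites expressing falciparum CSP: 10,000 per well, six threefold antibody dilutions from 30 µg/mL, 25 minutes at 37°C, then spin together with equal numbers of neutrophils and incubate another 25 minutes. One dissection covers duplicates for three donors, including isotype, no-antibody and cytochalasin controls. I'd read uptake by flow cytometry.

Six threefold dilutions from 30 µg/mL end at about 123 ng/mL. That covers the bead transition only narrowly at the bottom, and it assumes that sporozoites will need at least as much antibody as beads. An EC50 requires points on both sides of the rise, so the single dissection depends on that assumption.

The beads give limited grounds for it. Their threshold reflects coating density, CSP orientation, particle size and the total antigen available to soak up antibody. A sporozoite has a dense coat of native CSP with many repeat epitopes, which favours avid binding and Fc receptor clustering. With only 10,000 per well and high-affinity antibodies, uptake could still be near maximal at 123 ng/mL. You would then have three flat curves and no ranking. Shedding of CSP and parasite movement could instead push the response upwards in concentration, so simply shifting the whole series down is also a gamble.

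The other features are less troubling. Spinning the cells together reduces differences in encounter caused by motility, the isotype and no-antibody wells establish background uptake, and cytochalasin helps separate attachment from ingestion. Three donors allow comparisons within each donor. None of these, however, can recover a midpoint that lies outside the tested range, and the no-antibody well gives the baseline without locating the rise.

Wider spacing costs no extra parasites. Six sixfold dilutions from 30 µg/mL reach about 4 ng/mL, retaining the high end while extending the low end roughly thirtyfold. The price is fewer points on the slope, so you could distinguish large differences in potency but probably not small ones.

Schedule one dissection with that wider series, and treat choosing the lead that week as conditional. If the curves bracket their midpoints and one antibody is clearly better across donors, choose it. If the midpoints are unbracketed or too close to separate, book a second dissection with finer dilutions around the range the first one indicates.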